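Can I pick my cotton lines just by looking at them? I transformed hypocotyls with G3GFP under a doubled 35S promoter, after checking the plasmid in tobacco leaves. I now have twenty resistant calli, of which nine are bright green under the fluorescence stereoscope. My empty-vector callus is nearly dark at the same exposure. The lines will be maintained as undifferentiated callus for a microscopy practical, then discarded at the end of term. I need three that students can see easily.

Picking the brightest healthy calli is the natural first move, and it is the right one here.

Callus brightness becomes misleading when cotton has to go on through somatic embryogenesis. G3GFP can look as good as sfGFP or Clover at first, then turn pale in embryos while those two stay strong in the same vector. Doubled 35S can still drive plenty of signal in four-month embryos, so someone regenerating plants should suspect the variant if it fades and should validate it after differentiation.

Your cultures will remain callus until you throw them away. You have therefore already checked the reporter in the very tissue your students will see, and you have no reason to reclone or regenerate anything.

Photograph the nine at one exposure that avoids saturation, subtract the empty-vector background, and keep three that grow well and glow evenly. Avoid brown patches, which can fluoresce on their own. Subculture on selection as usual, take a quick look before the class, and give the students an empty-vector plate for comparison.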